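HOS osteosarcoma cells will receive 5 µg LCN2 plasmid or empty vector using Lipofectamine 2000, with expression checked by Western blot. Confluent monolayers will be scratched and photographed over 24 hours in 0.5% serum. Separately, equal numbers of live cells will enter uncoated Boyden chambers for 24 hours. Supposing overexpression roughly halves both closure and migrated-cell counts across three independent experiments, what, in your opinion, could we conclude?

Both assays depend on cell number, so the first question is whether LCN2 could simply be killing cells or slowing their division. The scratch starts from a confluent sheet in 0.5% serum, where division contributes little over 24 hours. The chambers start with equal numbers of live cells, so earlier losses do not carry over, and the empty vector group shares the toxicity of transfection. To halve the counts through number alone, LCN2 would have to cost roughly a whole doubling, or kill about half the cells, within that day. Death on that scale would show as a thinning, detaching monolayer in the scratch photographs. A modest growth effect could shift the exact percentage, but it is an unlikely explanation for a twofold drop in both assays across three experiments.

The membranes are uncoated, so the behaviour being measured is migration. With expression confirmed on the blot, we could conclude that LCN2 overexpression reduces HOS cell migration in vitro by about half.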